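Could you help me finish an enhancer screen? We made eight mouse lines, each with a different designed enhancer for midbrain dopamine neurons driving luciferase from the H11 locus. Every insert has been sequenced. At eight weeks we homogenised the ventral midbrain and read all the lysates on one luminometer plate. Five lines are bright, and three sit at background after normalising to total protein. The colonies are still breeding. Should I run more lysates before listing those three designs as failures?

More lysates will not settle it. A well stays dark if the enhancer is silent, but also if that line's dopamine neurons have disappeared or changed identity. Total protein mostly reflects other cells, and your common locus, sequencing and bright lines say nothing about the neurons in these three. You need sections.

1. Fix about ten eight-week brains per dark line, and process them alongside a bright line and non-transgenic controls. Co-stain for luciferase and tyrosine hydroxylase (TH), using primaries from different species and spectrally separate secondaries.

2. Find the substantia nigra and ventral tegmental area by anatomy, since TH labels other neurons too. Image through their whole extent and score both channels in each brain. Let the controls define normal TH intensity and population size.

3. Call a line active if TH-positive target neurons contain luciferase, and confirm this for your bright lines too. Normal TH without luciferase means no detectable activity at eight weeks. If both are missing, the line is inconclusive.

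4. For double negatives, inspect the locus coeruleus and olfactory bulb. TH there argues against a failed stain, whereas no TH anywhere means you should restain. Follow up with dopamine transporter staining, a nuclear stain, a look at the striatal projections and, ideally, an independent founder.

5. Report the three categories separately, and divide active lines by all eight. Dropping unresolved lines would flatter the designs.

6. Give brain counts with each conclusion. Write either "No luciferase was detected in TH-positive midbrain neurons" or "Luciferase and TH were both undetectable here, so enhancer activity could not be determined." Until you stain, say that luminescence was at background and the neurons were not assessed.

I cannot tell you how likely cell loss is, because the evidence is thin. Missing TH would deserve investigation as a possible harmful phenotype, but would prove neither that neurons died nor that your enhancer was responsible.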